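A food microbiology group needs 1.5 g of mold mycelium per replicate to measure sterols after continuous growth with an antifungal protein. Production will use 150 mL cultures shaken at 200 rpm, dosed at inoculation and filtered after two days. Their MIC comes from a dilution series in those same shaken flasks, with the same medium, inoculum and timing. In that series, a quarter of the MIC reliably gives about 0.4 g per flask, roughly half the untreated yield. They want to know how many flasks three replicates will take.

The mass on a filter depends on the dose c and the culture conditions F. Write it as Y(c, F) = Y₀(F) × g(c, F), where Y₀ is the untreated yield and g is the fraction remaining under treatment.

Separate flasks add their yields, so n flasks supply nY. Collecting a mass M therefore requires n = M/Y, rounded up.

A dilution series measures g only under its own conditions. This matters when an MIC from static microplates sets the dose for strongly shaken flasks, where g can reach zero at around a sixtieth of that MIC. No value of n then suffices, and the dose must be titrated afresh in flasks, to well below MIC/100.

Here, the series and the production run share the same F, so the measured yield applies directly. At a quarter of the MIC, n = 1.5/0.4 = 3.75, which rounds up to four. Three replicates take twelve treated flasks. Controls yielding about 0.8 g need two flasks each, or six altogether. The group can proceed, confirming at harvest that g remains near one half.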